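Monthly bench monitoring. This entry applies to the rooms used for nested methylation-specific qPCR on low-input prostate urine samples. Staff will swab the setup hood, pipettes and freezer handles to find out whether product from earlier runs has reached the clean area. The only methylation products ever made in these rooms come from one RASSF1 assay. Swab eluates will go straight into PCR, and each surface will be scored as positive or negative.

Test the swabs with the existing RASSF1 assay alone, and read the results in the usual way. A second assay matters when looking for cancer in low-input urine DNA, where different regions and strands of one island often detect different patients. Here the target is a known PCR product. Every copy carries the same assay's primer sites, its sequence no longer depends on methylation, and no bisulfite conversion takes place.

1. Put on fresh gloves and a clean coat, and label a tube for each surface. This keeps the person sampling from becoming the source of a positive.

2. Moisten a swab with nuclease-free water and wipe the listed area. Using the same area each month makes the records comparable.

3. Elute each swab in 200 microliters of nuclease-free water. Treat an unused swab the same way, so that contamination in the supplies can be told apart from contamination on a surface.

4. Add the routine template volume directly to the inner qPCR reaction. Its primer and probe sites are present in both first-round and second-round products, so this one reaction detects either.

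5. Include a no-template well and the routine positive control, adding the latter last and outside the clean area. These show that the reagents are clean and that the reaction works.

6. Accept the run when both blanks are negative and the positive control amplifies. Otherwise, replace the affected supplies and repeat, because the surface results cannot be interpreted.

7. Score a surface positive when its curve crosses the routine threshold. Clean it with fresh 10% household bleach for ten minutes, then rinse with water. Bleach destroys the DNA, and rinsing protects the equipment and later reactions.

8. Swab each cleaned surface again, and return it to use once the same RASSF1 assay is negative.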